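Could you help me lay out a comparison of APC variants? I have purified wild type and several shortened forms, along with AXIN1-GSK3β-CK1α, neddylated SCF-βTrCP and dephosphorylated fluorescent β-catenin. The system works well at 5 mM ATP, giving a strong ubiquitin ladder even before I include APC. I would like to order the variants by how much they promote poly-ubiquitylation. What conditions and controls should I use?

Plan to put a partially inhibitory dose of CHIR-99021 in every comparison tube, including the no-APC reference. Your strong ladder suggests that fully active kinases on AXIN1 already process much of the substrate, which would make good and poor variants look similar. Restraining GSK3 costs the unassisted reaction more, so wild-type stimulation can grow to roughly sixfold.

Begin with wild type versus no APC over 0 to 20 µM inhibitor, added before ATP with DMSO equalized. Take 15, 30 and 60 minute samples. In the β-catenin channel, define f as the signal above the di-ubiquitylated band over the whole lane. Keep the condition with the best ratio between the pair, provided the baseline is quantifiable and substrate remains. It may be near 5 µM at 30 minutes, though that setting is not established across systems.

Then run the panel three separate times, scoring each variant as [f(variant) − f(no APC)]/[f(wild type) − f(no APC)]. Confirm with a phosphodegron blot and a 60 minute sample.

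Use kinase-dead GSK3β as the negative control, because at this ATP concentration low-micromolar inhibitor leaves the reaction running.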